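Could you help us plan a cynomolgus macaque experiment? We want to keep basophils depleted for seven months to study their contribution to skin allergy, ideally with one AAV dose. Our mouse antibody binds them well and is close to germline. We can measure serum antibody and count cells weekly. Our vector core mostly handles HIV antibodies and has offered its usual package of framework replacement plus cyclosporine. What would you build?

I would build a simple chimera and try it in a few animals without cyclosporine. Your core's expectations come from heavily mutated antibodies, and mutation burden correlates with anti-drug antibodies (ADA). Unaltered mouse variable domains can keep working for months in macaques. Replacing frameworks could sacrifice affinity, and cyclosporine would distort the allergic response.

1. Attach your variable domains to macaque IgG1 constant regions with the LS substitutions and a C-terminal heavy-chain tag.
2. Use a CMV enhancer/chicken beta-actin promoter, furin-P2A between chains, and three miR-142 target sites in the 3′ UTR. Confirm expression and binding.
3. Choose AAV9-seronegative animals whose target allotypes all bind, and divide 3 × 10^12 genome copies/kg of AAV9 among six intramuscular sites.
4. Follow antibody, ADA and basophils, staining for the tag to reveal coated survivors.

Tolerate a small ADA bump in the second month. Reconsider the core's package if ADA keeps rising as antibody plummets and basophils reappear. This design has only narrow support, from SIV-infected rhesus macaques, so run your pilot for the full seven months.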